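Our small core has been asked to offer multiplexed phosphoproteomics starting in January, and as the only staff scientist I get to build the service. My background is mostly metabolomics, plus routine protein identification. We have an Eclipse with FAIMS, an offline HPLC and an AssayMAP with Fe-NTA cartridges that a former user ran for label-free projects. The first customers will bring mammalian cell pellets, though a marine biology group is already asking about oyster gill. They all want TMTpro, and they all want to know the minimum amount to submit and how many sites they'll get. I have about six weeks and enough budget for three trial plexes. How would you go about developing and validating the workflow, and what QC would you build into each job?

I'd label, pool, enrich on the AssayMAP, then fractionate. Start with SDS lysis, SP3, 100 µg peptide per channel and 12 high-pH fractions, reserving 5% before enrichment for protein levels.

- In weeks 1 and 2, optimize enrichment using part of plex one, since label-free loading buffers can lose TMT-labeled phosphopeptides. TMTpro on your cartridges may differ, so compare the inherited buffer with 0.5% aqueous acetic acid, re-enriching the flow-throughs to check losses.
- Use plex one for control versus pervanadate-treated replicates, comparing FAIMS MS2 with SPS-MS3.
- Run plex two at 25 µg per channel to test your minimum.
- Split plex three between repeat mammalian samples and oyster gill, pooled separately. Oyster needs its own database and pilot pricing.

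For every job, require peptide assays, over 98% labeling, channels within twofold, over 85% enrichment specificity, and duplicate reference channels agreeing within about 15%. Track recovery with labeled phosphopeptide standards.

Initially request 300 µg protein, roughly three million cells. Around 10,000 to 20,000 localized sites is realistic, but quote about 70% of your trial results.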